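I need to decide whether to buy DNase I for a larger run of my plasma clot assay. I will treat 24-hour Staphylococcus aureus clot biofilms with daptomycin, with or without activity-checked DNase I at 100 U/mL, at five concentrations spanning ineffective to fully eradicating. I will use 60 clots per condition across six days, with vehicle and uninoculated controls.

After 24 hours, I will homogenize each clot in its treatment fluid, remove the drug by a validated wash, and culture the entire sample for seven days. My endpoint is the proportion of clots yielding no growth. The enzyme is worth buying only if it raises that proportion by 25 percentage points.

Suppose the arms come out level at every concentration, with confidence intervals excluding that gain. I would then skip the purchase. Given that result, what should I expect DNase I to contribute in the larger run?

Level arms mean different things at different daptomycin concentrations. Where the drug already sterilizes every clot, DNase has no room to help, and where it is far too weak, considerable extra killing could still leave every culture positive. The informative concentrations are those giving a mixture of sterile and growing clots. My series spans that transition, with three concentrations between the extremes. A very steep response could hide a narrow benefit between two of them, but that would not help a larger run using these same concentrations.

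Could more enzyme or a longer exposure change the answer? At 100 U/mL for 24 hours, I expect digestion of accessible DNA to be near its limit, although plasma components could reduce activity inside the clot. Further enzyme would leave the fibrin scaffold standing and would not directly kill tolerant cells. S. aureus also secretes its own nuclease, which may leave little for mine to add. Those are plausible reasons for a null result, though this experiment would not distinguish them. The activity check does exclude a dead stock, and this is the dose I would be buying for.

The endpoint leaves little room for a misleading tie. Homogenizing each clot in its own fluid keeps released bacteria in the sample, so dispersal cannot pass as killing. The validated wash deals with drug carryover, culturing everything for seven days gives rare or slow survivors a chance to appear, and uninoculated controls would reveal contamination. DNase might lower counts or loosen the matrix without sterilizing more clots, but neither meets my reason for buying it. Poor precision would not explain the result either, since the intervals would already exclude the gain I need.

Under the same conditions, I should expect DNase I to add little or nothing to the proportion of sterile clots, and I can be quite confident that any gain would fall short of 25 points. A larger run would only estimate that small effect more precisely. Given that result, I will skip the purchase.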